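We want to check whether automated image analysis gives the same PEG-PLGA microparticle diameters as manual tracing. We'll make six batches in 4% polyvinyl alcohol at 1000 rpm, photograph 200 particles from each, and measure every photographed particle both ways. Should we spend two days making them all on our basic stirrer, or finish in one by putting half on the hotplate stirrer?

Splitting production between instruments often causes trouble, because each can leave an offset that its own replicates never disclose. Vaccine researchers face something similar when an unexplained difference between rabbit cohorts gets attributed to the vaccines they received. Your two stirrers could indeed give mean diameters differing by a third or so at the same setting, which might wreck a comparison of recipes made on separate machines.

But that error needs the things being compared to come from different stirrers. You are comparing two measurements of the very same particle. Whichever machine made it, the software and the person tracing see an identical image, so a shift in its true diameter applies equally to both. Use both stirrers, finish in a day, and analyse the paired differences in the ordinary way.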